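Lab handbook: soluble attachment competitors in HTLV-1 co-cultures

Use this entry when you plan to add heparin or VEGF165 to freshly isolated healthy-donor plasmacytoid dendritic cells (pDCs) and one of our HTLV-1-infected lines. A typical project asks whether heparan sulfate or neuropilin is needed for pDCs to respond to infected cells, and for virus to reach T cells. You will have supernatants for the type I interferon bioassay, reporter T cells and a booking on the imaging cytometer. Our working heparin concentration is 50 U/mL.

Do not assume that either reagent is a block. Expect 50 U/mL heparin to increase interferon and pDC conjugates, with no detectable change in transmission. The reason is not established. The observation apparently comes from one infected line, so check yours. VEGF165 reduces free-virion binding to T cells, but not binding, interferon or transmission with infected cells.

1. Look up the form of virus and the time of addition behind any inhibition claim. Free-virus results predict co-culture poorly.

2. Test each donor's pDCs with and without competitor over a dose range. Combine 20,000 pDCs with 20,000 infected cells and harvest supernatant at 20–24 hours. Pairing accounts for donor differences, and the range matters because heparin's effect at other doses is open.

3. Run the reporter transmission assay alongside. Never skip this step, because interferon can move while transmission stays put.

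4. Put the envelope's receptor-binding domain (RBD) in both assays. It reduces binding, interferon and transmission, so it shows that your run can detect inhibition.

5. Treat pDCs with a TLR7 agonist in the presence and absence of competitor. No infected cells are involved, so a shift should make you suspect direct action on pDCs.

6. Measure contacts in separate, low-adherence plates. Incubate 40,000 pDCs with 100,000 fluorescent infected cells for 4–5 hours, fix, stain for CD123 and acquire by imaging flow cytometry. Calculate conjugates / (conjugates + single cells). Compare treatments within a line, since a line that forms more conjugates need not induce more interferon.

7. Record one verdict per outcome. A transmission block requires lower transmission. A sensing block requires lower interferon and a preserved agonist response. Wherever RBD lowers an outcome and your competitor leaves it level or higher, record that the competitor does not block that outcome at that dose.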